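Living samples bring their past to the bench. Slice a mature brain organoid and plate it that day, and it grips coated glass. Let the slice float for days and it may never stick to the same coating, possibly because the cut face heals.

Or take rat visceral fat. In culture, angiotensin II lowers the mRNA for a fat-handling enzyme if the donor was fed and sampled at midday. Fast the donor and that response disappears, probably because a signalling protein runs low. Neither assay resets its material.

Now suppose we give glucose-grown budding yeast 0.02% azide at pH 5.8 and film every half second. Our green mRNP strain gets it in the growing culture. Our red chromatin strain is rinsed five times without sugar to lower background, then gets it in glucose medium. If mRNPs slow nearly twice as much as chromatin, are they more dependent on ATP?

Notice that only one sample has an interruption before testing, and such episodes can leave a lasting state. The rinse is our floating period, our fast. It happens to protect yeast, though nobody knows why, so chromatin will look misleadingly insensitive.

Azide added directly cuts diffusion of either particle by roughly 60 to 80%, against about a third after washing. Stronger cytosolic acidification is the likely reason, so your ranking could simply reflect delivery. Put both strains through both protocols, image at 30 minutes, and compare particles within each protocol. Before invoking ATP, titrate sorbate to the cytosolic pH you measure and see whether that reproduces the slowing.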